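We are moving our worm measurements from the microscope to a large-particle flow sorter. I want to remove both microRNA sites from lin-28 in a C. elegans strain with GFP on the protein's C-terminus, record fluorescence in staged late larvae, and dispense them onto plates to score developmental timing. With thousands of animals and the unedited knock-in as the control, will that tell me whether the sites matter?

Make the same deletion in untagged worms, and score their timing against their own parent. Losing these sites retards development, but C-terminal GFP hides that defect, likely by making LIN-28 less active. The unedited knock-in looks normal and gives you no warning. Sorting thousands of tagged animals would only make a misleading answer look precise.

Use the sorter for the fusion's expression, dividing mutant signal by parental signal at the same stage. Let the untagged plates decide whether the sites matter.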